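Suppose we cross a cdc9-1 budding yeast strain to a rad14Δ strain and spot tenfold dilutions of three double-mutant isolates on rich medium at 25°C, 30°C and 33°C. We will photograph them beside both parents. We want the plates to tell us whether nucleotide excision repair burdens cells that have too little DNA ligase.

A spot's density reflects both how much ligase the cells keep and how well they cope with that amount. Better growth can come from either, and only the second supports a repair burden. The first really occurs here: cdc9-1 rad14Δ retains ligase at restrictive temperature. This recurs in independent strains, so three agreeing isolates cannot separate the two.

We therefore need each quantity separately. Score growth from fresh tetrads after three to five days at 25°C or 30°C. Grow those isolates, wild type and cdc9-1 to mid-log phase at 25°C. Shift for three hours to 35°C, and separately to the rescue temperature, then immunoblot with a loading control. This reveals retention, though not whether a suppressor or the deletion produces it, which is unresolved.

Next, if the pathway were harmful, disabling it elsewhere should also help. Deleting RAD2 tests this, and it does not rescue cdc9-1.

A pathway claim thus requires depleted ligase, rescue by a second deletion and reversal on add-back. If our doubles hold more ligase than cdc9-1, we report rescue associated with restored protein.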